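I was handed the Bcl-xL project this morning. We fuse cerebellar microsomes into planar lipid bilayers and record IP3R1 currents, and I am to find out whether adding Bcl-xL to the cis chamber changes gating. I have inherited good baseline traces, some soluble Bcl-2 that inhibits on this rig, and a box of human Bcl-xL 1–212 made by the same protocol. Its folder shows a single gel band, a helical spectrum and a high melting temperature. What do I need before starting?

The usual move would be to thaw the box and record, but that protein lacks its membrane anchor, so unchanged gating could be a false negative. Our Bcl-2 cannot vouch for it. Purified Bcl-2 inhibits without an anchor, whereas Bcl-xL seems to depend on one. The folder does not help either, because anchorless Bcl-xL can be more stable than the complete protein and still do nothing at my working concentrations.

First, I will express residues 1–233 with His6 at the N terminus, leaving the tail free.

Second, I will get an intact mass for every batch. Bacteria can trim the tail, and the trimmed product would still bind nickel and look right on my gel. If that happens, I will turn to inclusion bodies or cell-free synthesis with nanodiscs.

Third, I need evidence of membrane activity that does not involve the channel. I will titrate both forms from 8 to 500 nM into dye-loaded liposomes with 100 nM Bax and 20 nM cBid, setting release without Bcl-xL to 100%. Good full-length material should halve it at a few tens of nanomolar. I will take the short form up to 5–10 µM before calling it inactive.

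Fourth, I will pick a submaximal IP3 concentration from our own bilayer baselines, since strong activation can conceal inhibition. I will include a threshold concentration too, because whether Bcl-xL sensitizes the receptor remains disputed.

Fifth, I will record with 0.1, 0.3 and 1 µM full-length protein, matched vehicle, the short form and our Bcl-2 as the positive control.

Sixth, I will try full-length K87D, which should leave gating near baseline. It is less stable and somewhat weaker against Bax, so it must show liposome activity to count as a specificity control.

The channel evidence is sparse and comes from nuclear patches. If full-length protein and Bcl-2 inhibit while 1–212 does not, I will conclude that the anchor is needed in our bilayers, without claiming a mechanism or a role in cells.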